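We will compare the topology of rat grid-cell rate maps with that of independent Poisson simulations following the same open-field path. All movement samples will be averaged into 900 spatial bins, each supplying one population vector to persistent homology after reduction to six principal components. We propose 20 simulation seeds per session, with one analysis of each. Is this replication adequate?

Sending unlike datasets through one pipeline made me pause, as a common setting may suit only one. With grid cells, random time points weaken the recorded torus and favour the Poisson one, while keeping the most active reverses this. More seeds would never fix that.

However, that bias requires keeping some moments and discarding others. Your maps use every movement sample, and every bin enters the analysis, so no selection rule exists to choose a winner.

Proceed as proposed. Twenty seeds are a reasonable basis for estimating simulation variability. Process the maps identically, and report each session's score against its own simulated distribution.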